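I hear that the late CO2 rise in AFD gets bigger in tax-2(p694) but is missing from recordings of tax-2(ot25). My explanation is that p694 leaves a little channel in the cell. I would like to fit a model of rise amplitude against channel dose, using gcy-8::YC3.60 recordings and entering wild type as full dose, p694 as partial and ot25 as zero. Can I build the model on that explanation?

Your gcy-8 driver itself depends on tax-2, so the zero-dose animals will be dim. Residual function in p694 is the likely explanation, but a faint signal could hide the null's rise, and background or tax-2 loss in other neurons could remove it.

Image all three genotypes together, scoring the rise apart from the dip and spike. Include wild type dimmed to the null's signal at the same exposure. If that control loses the rise, try a brighter, tax-2-independent reporter. Fit the model only once dimmed wild type shows the rise and AFD-specific rescue restores it in the null.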